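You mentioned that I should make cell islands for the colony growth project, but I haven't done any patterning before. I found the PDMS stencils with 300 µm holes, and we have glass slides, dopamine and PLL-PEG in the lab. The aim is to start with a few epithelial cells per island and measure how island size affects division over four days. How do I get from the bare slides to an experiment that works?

I would coat the whole slide with PLL-PEG to repel cells, then deposit adhesive polydopamine islands through the stencil. Start with a few slides to check that the pattern holds for four days.

Sonicate the glass in ethanol, rinse, dry and plasma clean for about two minutes, or use UV-ozone. Immediately apply 0.1 mg/mL PLL-PEG in 10 mM HEPES, pH 7.4, for an hour, then rinse with water and dry. Lay a clean, dry stencil on top without sliding it. Cover it with freshly made 2 mg/mL dopamine hydrochloride in 10 mM Tris, pH 8.5, for about an hour. Air trapped in the holes is a common cause of missing islands, so degas briefly and check under the microscope. Rinse thoroughly before peeling off the stencil, then wash in sterile PBS and handle aseptically.

Each island is about 0.07 mm², so seeding a single-cell suspension at 5,000 to 7,000 cells/cm² should land three to five cells on it. Let the dish sit still, and gently wash off unattached cells after two to four hours. Photograph the islands then, because starting numbers will vary, and image the same ones daily. Change the medium on day two and finish with a two-hour pulse of 10 µM EdU and a nuclear stain.

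If attachment is poor, add 20 µg/mL fibronectin or collagen I for an hour before peeling. If cells grow between islands, suspect stencil leakage when the edges are ragged, or poor PEG coverage when they attach everywhere. Clean the stencil with tape or use fresh PLL-PEG, respectively. As a fallback, seed through the stencil and leave it on as a physical barrier.

You will also need other hole sizes to test island size, such as 100, 200 and 500 µm. Small islands fill sooner, so compare islands with similar starting counts and record division against cell density. Include an unpatterned polydopamine control and repeat with three independent seedings. Keep the coating brief and identical across sizes, because heavier polydopamine coatings can themselves slow division. This varies between labs, so compare that control with plain glass in your pilot, and try the collagen step if it lags.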